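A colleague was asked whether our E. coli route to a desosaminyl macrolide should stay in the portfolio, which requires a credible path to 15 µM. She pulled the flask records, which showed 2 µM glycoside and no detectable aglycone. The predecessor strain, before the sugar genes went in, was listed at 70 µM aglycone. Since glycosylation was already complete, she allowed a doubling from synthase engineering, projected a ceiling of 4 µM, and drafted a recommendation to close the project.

The recommendation should wait, because its ceiling omits the largest possible gain. Complete conversion describes only the polyketide that was made. Installing a sugar pathway can sharply reduce that amount without any aglycone building up, and these records suggest it has.

Regrow the producer and a matched strain lacking the sugar genes in biological triplicate, with separate calibration and recovery checks for each compound. Calculate R = (glycoside + remaining aglycone) / (control aglycone) in molar units. The old records imply 2/70, or roughly 35-fold room for improvement, although that is no forecast.

If the gap holds, inactivate rmlC, wecDE and vioAB where present, since they divert the TDP-sugar precursor. Keep rmlA and rmlB, which supply it. This can raise titre around tenfold, enough to reverse the decision. Then try extra sugar gene copies in that host, followed by the synthase work.

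The evidence for a gain of that size is narrow, and the cause of the lost output is unresolved. Base the portfolio decision on the deletion strain's measured glycoside titre against its parent.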